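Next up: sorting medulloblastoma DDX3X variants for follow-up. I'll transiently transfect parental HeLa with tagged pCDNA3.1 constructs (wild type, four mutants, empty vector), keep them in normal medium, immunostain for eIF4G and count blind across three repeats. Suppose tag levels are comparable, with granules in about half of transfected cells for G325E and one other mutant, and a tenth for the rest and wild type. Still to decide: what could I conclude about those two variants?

Your stain reports eIF4G gathering into foci, which transfection stress or excess DDX3X can cause without any mutation. If that were the whole explanation, though, wild type at comparable tag levels should give similar counts. The two variants would need substantially higher expression per cell to explain a fivefold gap that way, and your matched levels argue against it. Overexpression may well help reveal the difference, so it limits how far you can extrapolate to endogenous levels, but it doesn't undermine the ranking.

The foci could also be mutant protein aggregates that trap eIF4G. Stress granules are the likelier reading, since DDX3X normally enters them and impaired helicase activity can stall translation initiation. G3BP1 co-staining and dispersal by cycloheximide would confirm that during follow-up.

You could conclude that G325E and the other variant promote eIF4G-positive granules, most likely stress granules, much more strongly than wild type when expressed in HeLa without added stress. That is a sound reason to prioritise both. Next I would test translation and granule formation at near-endogenous expression, ideally in a neural model. The other two variants could still be defective in ways this assay doesn't detect.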